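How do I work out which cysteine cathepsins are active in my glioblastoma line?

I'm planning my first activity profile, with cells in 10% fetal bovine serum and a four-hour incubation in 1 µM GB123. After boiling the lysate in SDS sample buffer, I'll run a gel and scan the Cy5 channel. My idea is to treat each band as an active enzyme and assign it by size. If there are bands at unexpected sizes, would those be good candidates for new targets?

Bands in this experiment arise in two ways. Some form when the probe's reactive group, or warhead, attaches to an active protease, which is how you see cathepsins B and L. But serum-grown glioblastoma cells also give an intense band near 66 kDa whose labeling needs no warhead at all. It appears to be serum albumin, and why the label stays on through SDS-PAGE is unknown.

So a band is not a target just because it survives the gel. Treat a second dish identically with GB125, the nonreactive amide analog, and run the two lysates in adjacent lanes. The 66 kDa band will be strong in each, and any band behaving like that should be dropped from your profile. Pretreat a third dish with a cathepsin inhibitor before adding GB123. The real cathepsin bands, well below 66 kDa, will be lost.

You could get a much weaker upper band with quenched GB119, but it shows mainly cathepsin L and would make cathepsin B look scarce or absent. For profiling, use GB123 and list the inhibitor-sensitive cathepsin bands individually.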